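One unreadable base in one genome can remove a position from an analysis that demands complete data. Since positions that differ among individuals fail most often, this tidy rule strips out real variation and lowers estimates of genetic diversity.

Likewise, a 0.2 µm filter collects most seawater microbes but passes many of the tiniest, so a survey of the filter undercounts them. In each example, the chance of being retained depends on the property under study.

**Exercise**

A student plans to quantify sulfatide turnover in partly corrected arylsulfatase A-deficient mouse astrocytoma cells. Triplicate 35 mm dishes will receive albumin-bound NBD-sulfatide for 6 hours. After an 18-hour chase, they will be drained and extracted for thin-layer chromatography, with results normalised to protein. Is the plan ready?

**Solution**

Draining retains molecules according to where they are, which biases the result if their position depends on whether they have reacted. In these cells it does, since labelled products are largely exported. They correspond to the variable positions and tiny microbes, and draining corresponds to the filter. Turnover will read low in all three replicates.

Two changes are needed. The student should measure products in the chase medium, passing it over conditioned C18, washing with 4 mM HCl and eluting with chloroform/methanol (1:1) before chromatography.

The other change cannot be deduced from the examples. FuGENE HD gives three to four times the uptake of albumin in the deficient line, probably because anionic sulfatide forms complexes with it as DNA does. Each dish should receive 5 nmol NBD-sulfatide, dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD.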